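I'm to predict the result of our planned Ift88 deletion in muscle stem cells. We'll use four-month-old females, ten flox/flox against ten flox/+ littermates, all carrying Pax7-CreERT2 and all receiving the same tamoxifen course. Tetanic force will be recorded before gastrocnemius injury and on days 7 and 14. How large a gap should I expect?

Most people would ask about Cre or tamoxifen toxicity, but both groups share those exposures.

What catches my eye is that the reference animals get a smaller version of the very change we're studying. When a yardstick shifts along with the thing measured, only the excess shows. I remember dextran in worm embryos: it's meant as a passive tracer, but collects at the division spindle for unknown reasons, so normalising to it can cancel a protein's real enrichment.

My flox/+ mice would cancel some of the deficit too. Knockouts might be about half below their own baseline on day 7, but controls may be down as well, and the gap between groups should understate what losing cilia costs. I can't say by how much, as the evidence is thin.

Removing just one Ift88 allele can reduce both ciliation and regeneration, so these mice are a partial-loss group. I'll request Pax7-CreERT2/+; Ift88 +/+ littermates, give them the same tamoxifen, and estimate the gap from a pilot against them. Any heterozygotes we keep will be analysed separately.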